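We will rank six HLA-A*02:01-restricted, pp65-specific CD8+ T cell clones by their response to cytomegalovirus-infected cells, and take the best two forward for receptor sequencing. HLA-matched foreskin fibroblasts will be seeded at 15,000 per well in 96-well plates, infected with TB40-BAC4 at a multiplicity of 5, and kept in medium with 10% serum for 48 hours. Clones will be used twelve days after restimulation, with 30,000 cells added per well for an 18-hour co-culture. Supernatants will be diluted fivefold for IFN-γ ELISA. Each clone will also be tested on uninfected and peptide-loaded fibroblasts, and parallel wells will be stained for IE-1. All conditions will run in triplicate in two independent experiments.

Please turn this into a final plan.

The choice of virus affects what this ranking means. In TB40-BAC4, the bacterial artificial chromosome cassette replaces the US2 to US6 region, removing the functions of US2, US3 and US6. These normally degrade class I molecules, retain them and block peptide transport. US11 remains, however, and it degrades HLA-A2. After it has acted for 48 hours, will there be any response left to rank? Peptide loading shows that the clones work and IE-1 staining shows infection, but neither shows that infected cells present pp65.

The gene list cannot settle this. It has been observed experimentally with this strain that A2-restricted pp65 recognition can be at background when T cells are first added at 48 hours, even with IFN-γ pretreatment. The evidence is thin, and labs using other timings, doses and effectors do get responses, so check your own system.

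The final plan should start with a pilot. Using one stock at a multiplicity of 5, add the clones at 0, 24 or 48 hours and assay undiluted supernatants 18 hours later. Keep your controls and add AD169-infected fibroblasts as a positive target. Run both triplicate experiments under a condition clearly above background, and sequence the two consistent leaders. If only AD169 works, rank on it and report that limit.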